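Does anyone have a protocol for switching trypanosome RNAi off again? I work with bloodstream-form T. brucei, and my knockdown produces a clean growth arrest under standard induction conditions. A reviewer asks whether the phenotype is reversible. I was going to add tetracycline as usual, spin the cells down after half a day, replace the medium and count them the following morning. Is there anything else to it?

The biggest decision comes before the spin: use doxycycline, and only just enough. Standard tetracycline induction at 1 µg/ml can exceed the requirement several hundredfold. If some lingers, you could tell the reviewer that arrest is permanent when RNAi never stopped.

Make 300 pg/ml the middle of a series running from 30 pg/ml to 3 ng/ml, using tetracycline-free serum. Include an untreated flask and your normal induction. Your working dose is the lowest whose curve consistently overlays the normal induced one.

People often avoid doxycycline because it is more stable and grips the repressor harder. At these tiny concentrations, though, a wash can be sufficient. Tetracycline works at around 2 ng/ml but is described as more variable. That preference has thin support, and the doses come from VSG knockdown, so let your own repeats decide.

After your 12-hour pulse and a 20 ml wash, keep measuring growth and mRNA for three days or more, since the next morning is too early. Check that recovered cells still arrest on full reinduction, and use limiting dilution at washout, against washed, uninduced cells, before claiming that most recover.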